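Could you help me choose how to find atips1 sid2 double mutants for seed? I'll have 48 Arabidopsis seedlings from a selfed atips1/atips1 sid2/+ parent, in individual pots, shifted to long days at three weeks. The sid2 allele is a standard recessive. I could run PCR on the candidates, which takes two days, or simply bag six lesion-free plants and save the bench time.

The quicker route reads genotype from appearance, trusting that an allele recessive elsewhere is recessive here. Yet dominance belongs to a particular trait and background. A process that only just gets enough signal can fail when one gene copy is lost.

That is probably why sid2 heterozygotes are lesion-free in atips1, although this has been shown for only one allele combination. Expect about 36 clean plants, of which only 12 are double mutants. Around four of your six bags would hold segregating seed.

Run the PCR, because sid2 suppresses dominantly in this background. Genotype the clean plants with an assay that distinguishes both alleles, and bag only sid2 homozygotes. Include a few lesioned siblings as a check, since they should carry two functional copies.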